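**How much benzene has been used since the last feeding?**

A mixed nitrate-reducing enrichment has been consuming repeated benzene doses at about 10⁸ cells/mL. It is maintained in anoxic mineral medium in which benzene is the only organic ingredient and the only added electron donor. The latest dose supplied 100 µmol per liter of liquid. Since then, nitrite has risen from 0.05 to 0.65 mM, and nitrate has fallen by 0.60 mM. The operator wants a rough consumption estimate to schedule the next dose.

A hasty answer of exactly 40% would overlook the benzene that goes into biomass and could put the next feeding too late. The ordinary stoichiometric conversion is appropriate here, provided it is given as a range.

Nitrite becomes seriously misleading when a mixed enrichment is heavily diluted into medium containing vitamins or other organic additives. Nondegraders can then grow and reduce nitrate before any benzene is touched. This culture receives no such additives, and it is already dense and active. There is no reason to assign its nitrite to a preliminary growth phase, so proceed as usual.

1. Subtract the nitrite present at feeding. The increase is 0.65 − 0.05 = 0.60 mM, or 600 µM.
2. Compare that increase with nitrate consumption. Both are 0.60 mM, so little nitrite is being reduced further, and its accumulation accounts for the electrons accepted.
3. Calculate the lower estimate. Complete oxidation releases 30 electrons per benzene, and each nitrate reduced to nitrite accepts two. Dividing 600 by 15 gives 40 µmol of benzene per liter of liquid.
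4. Allow for growth by using about ten nitrite per benzene. This gives approximately 60 µmol per liter.
5. Report that roughly 40–60% of the dose has been consumed. If the rate holds, the remainder will last about 0.7 to 1.5 times the interval already elapsed. Check again near the early end of that window and feed as the dose runs out.
6. Continue reading nitrate alongside nitrite. If nitrite gain begins to lag behind nitrate loss, the simple division will underestimate consumption, and benzene should be measured directly.

This estimate is adequate for scheduling a feeding. The biomass allowance is approximate, so use gas chromatography when an exact residual concentration matters.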